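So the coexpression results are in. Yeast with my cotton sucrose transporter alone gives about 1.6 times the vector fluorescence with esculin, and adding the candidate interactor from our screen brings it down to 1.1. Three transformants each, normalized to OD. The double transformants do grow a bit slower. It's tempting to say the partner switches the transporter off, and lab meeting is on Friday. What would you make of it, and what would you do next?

I'd call it a promising reduction, but it's too early to say the partner switches the transporter off. My first suspicion is that coexpression lowers the amount of transporter or burdens the cells, which would fit the slower growth. Retention in the ER comes next, then true inhibition. With only 1.6 times background to start from, a modest general effect could erase most of your signal.

I'd do these in order:

- Try to widen the window. If yours is a low-affinity SUT4 type, the usual 1 mM esculin may be too little. Raising it doesn't always help, so compare 1, 2, 4 and 8 mM at pH 5 against matched vector cells, and check that 20 mM sucrose lowers uptake more than glucose does.
- Compare transporter plus partner with transporter plus the second empty vector, in identical selective medium and harvested at the same mid-log OD. Include both empty vectors together and the partner alone.
- Coexpress an unrelated membrane protein as a burden control, and test the partner against another transporter, such as StSUT1. If everything drops, suspect a general effect.
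- Check a functional tagged transporter by western blot and microscopy. Less protein suggests reduced expression or stability, internal fluorescence suggests trafficking, and unchanged surface signal supports inhibition.

Use about six transformants on three separate days. If growth remains slow, put the partner under a weaker promoter, and if the window stays narrow, switch to radiolabelled sucrose uptake.

For Friday, show the individual points and growth data, and say, "Coexpression reduced esculin fluorescence from 1.6 to 1.1 times vector, and we're testing whether that's specific."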